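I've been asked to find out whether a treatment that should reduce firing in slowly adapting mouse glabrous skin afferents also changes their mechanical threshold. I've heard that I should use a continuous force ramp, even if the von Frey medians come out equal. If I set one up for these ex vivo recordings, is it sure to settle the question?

No, because I could end up with a wide confidence interval. The ramp does detect threshold increases in these fibers, though its advantage over filaments is inferred without a direct comparison. Still, firing can drop while filament medians match, and a tie between coarse force levels cannot show that threshold held.

I'll ramp a flat 0.8 mm tip from 0 to 100 mN across 10 seconds under feedback control, recording first-spike force. I'll report any firing loss and list threshold as unresolved until the treated-control interval either shows a meaningful shift or rules one out.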